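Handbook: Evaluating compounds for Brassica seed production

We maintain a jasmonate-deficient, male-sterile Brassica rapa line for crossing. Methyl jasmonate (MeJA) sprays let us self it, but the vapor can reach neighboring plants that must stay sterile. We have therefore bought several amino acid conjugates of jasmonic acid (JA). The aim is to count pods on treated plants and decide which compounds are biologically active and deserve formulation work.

1. Test the application method with JA-Ile before ranking anything. In Arabidopsis, spraying this active hormone restores almost no fertility, and JA works poorly although MeJA works well. A simple spray screen could therefore discard active compounds. Poor entry into closed buds is the suspected cause. The evidence is limited and may not carry over to Brassica, so check it here.
2. Spray at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, treating these Arabidopsis doses as starting points. Isolate the MeJA group to contain vapor. MeJA checks that the plants can respond, so troubleshoot if it fails.
3. Hold the screen until JA-Ile rescues reproducibly, because only that shows the assay detects an active conjugate. Do not count on dipping or stronger solutions. Application inside buds is plausible but unproven, as is switching to COI1–JAZ binding with several JAZ proteins.
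4. Never accept flower residues as proof of delivery. Whole flowers may contain a compound and its breakdown products without responsive anthers receiving enough.
5. Apply candidates exactly as the successful JA-Ile was applied, and repeat all three controls so that outcomes are comparable.
6. Check for conversion, since plants can rebuild released JA into JA-Ile. Lacking a suitable Brassica line, compare Arabidopsis aos with aos gh3.10 jar1, validating delivery there too. Verify by LC-MS that the triple mutant makes no JA-Ile above extraction blanks and untreated aos.
7. Log responding plants and pods per plant. Disregard one-off pods, which may be accidental.
8. Interpret each candidate against JA-Ile. Joint failure decides nothing, while failure of the candidate alone means lower activity or poorer delivery. Rescue of aos but not the triple mutant suggests conversion. Triple-mutant rescue probably bypasses JA-Ile, but may reflect another metabolite, as MeJA also rescues that line weakly.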